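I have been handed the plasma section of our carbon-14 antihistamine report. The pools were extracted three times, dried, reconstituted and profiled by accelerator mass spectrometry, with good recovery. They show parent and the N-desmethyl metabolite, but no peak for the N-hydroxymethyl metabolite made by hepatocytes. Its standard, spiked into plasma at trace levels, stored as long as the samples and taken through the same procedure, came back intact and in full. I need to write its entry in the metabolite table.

What does this empty position allow me to say? An N-hydroxymethyl compound can shed formaldehyde during a long preparation and be counted as N-desmethyl. The label stays in the extract, so good radioactivity recovery would not warn me. If survival were unknown, I would need an untouched aliquot, one cold protein precipitation and prompt LC-MS before interpreting the gap.

Here, though, I know what happens to the molecule itself. The standard was in the right matrix at a relevant concentration, and it survived both the storage period and the entire preparation. The same compound in the volunteers' plasma would have survived too. There is no reason to thaw more samples, and I can read the profile in the ordinary way.

I will take the detection limit for the fractions where the standard elutes and enter the metabolite as "below the detection limit in pooled plasma," with that value. The N-desmethyl peak goes in as measured. I will cite the spiking record in a footnote and move on to excreta.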